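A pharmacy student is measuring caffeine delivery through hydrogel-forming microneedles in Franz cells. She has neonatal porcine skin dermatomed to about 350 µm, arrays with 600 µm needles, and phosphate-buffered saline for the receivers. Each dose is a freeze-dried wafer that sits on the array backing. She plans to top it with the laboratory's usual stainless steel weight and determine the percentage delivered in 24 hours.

**1. Is the usual weight suitable here?**

Yes, it is. Weights become unreliable when the donor is flooded with a liquid such as PEG 400, which must reach the backing but hardly swells the hydrogel. Needles under a loose permeable weight can then come out before absorbing water from the skin, and they deliver nothing. That arrangement calls for a rigid open grid clamped over a thin spacer. Her reservoir is a solid wafer, so the weight bears directly on wafer and array, with no pool of liquid around them. She should proceed as planned.

**2. How should she run the cells?**

She first checks that caffeine's solubility in the buffer comfortably exceeds the concentration that the whole dose would produce. She fills the receivers, starts the stirrers and warms the cells to give a skin surface near 32 °C. She attaches the skin to the donor chamber, supports it on dental wax and presses the array in for 30 seconds. Next she places the wafer on the backing and the weight on the wafer. After lifting the assembly off the wax, she clamps it to the receiver, checks for bubbles beneath the skin, and seals the donor and sampling arm. She samples from about 15 minutes to 24 hours, replacing each withdrawal with fresh buffer. Wafers on skin without needles serve as controls.

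**3. How does she calculate and check the result?**

The cumulative amount is the current concentration multiplied by the receiver volume, plus the amounts removed in all earlier samples. Dividing by the wafer's caffeine content and multiplying by 100 gives the percentage delivered. On dismantling, she makes the routine check that the needles are swollen and embedded, and stains with methylene blue to see the holes. She then reports the mean and spread alongside the controls.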